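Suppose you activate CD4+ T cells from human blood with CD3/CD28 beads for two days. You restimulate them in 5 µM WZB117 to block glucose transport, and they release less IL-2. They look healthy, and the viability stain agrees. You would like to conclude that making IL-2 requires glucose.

But healthy-looking cells may be respiring less. Here, WZB117 lowers oxygen consumption from 1 µM, whereas stopping glycolysis takes about 100 µM. Labs differ on this, so check your own cells. Titrate across that range in a flux analyzer, first watching oxygen consumption with glutamine and no glucose, where blocked import cannot explain a fall. Then add glucose and measure the rise in acidification. Trust only a dose that largely prevents that rise while respiration and viability match vehicle. Expect that none may, and then test by withdrawing and restoring glucose.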